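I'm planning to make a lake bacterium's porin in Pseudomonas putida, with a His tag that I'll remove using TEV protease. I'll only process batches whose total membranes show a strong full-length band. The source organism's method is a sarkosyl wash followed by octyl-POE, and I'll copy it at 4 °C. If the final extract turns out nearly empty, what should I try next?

Poor expression is the usual suspect, but your membrane check rules that out.

What remains untested is a wash-then-extract sequence moved into a different host. An initial wash can alter what the next detergent is able to release, so an empty extract needn't mean defective protein. If your sarkosyl step does that, you could waste weeks adjusting induction to cure misfolding that isn't there.

In E. coli, sarkosyl can make a foreign porin insoluble in detergent that extracts it from untreated membranes, although the two-step method works in its own organism. That rests on one porin with no known mechanism, so for P. putida it's only a suspicion.

To settle it, extract washed and unwashed membranes in parallel with 1% SB3-14 or 5% Elugent. Blot equal proportions of every supernatant and pellet, including the sarkosyl wash. If pretreatment is responsible, the unwashed portions should release more, and you should drop it. Check cleavage before scaling up, since SB3-14 can disable TEV protease.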